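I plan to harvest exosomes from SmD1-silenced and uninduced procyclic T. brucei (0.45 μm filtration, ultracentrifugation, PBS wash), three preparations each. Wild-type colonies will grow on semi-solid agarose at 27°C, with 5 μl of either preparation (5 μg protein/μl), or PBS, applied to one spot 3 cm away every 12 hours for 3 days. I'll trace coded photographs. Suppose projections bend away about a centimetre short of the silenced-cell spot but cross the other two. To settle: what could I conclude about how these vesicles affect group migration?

A trypanosome at the tip of a projection swims in a thin surface film, responding to its neighbours and to local chemistry. It meets the deposited material only after a long approach, during which the spot is renewed every 12 hours. Because it remains an untreated wild-type cell in an advancing group, a turn can reasonably be read as a response to what lies ahead.

One possibility is that it meets an obstacle. Six applications deliver 150 μg of protein in 30 μl, which could alter surface wetting or leave a crust. However, the uninduced preparation delivers the same protein load and PBS delivers the same liquid and salt, and projections cross both. The turn also occurs about a centimetre away, well beyond a droplet a few millimetres wide. A barrier would have to be both specific to the silenced preparation and much wider than the deposit, which is unlikely.

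A second question is what actually reaches the cell. A 100 nm vesicle would diffuse only roughly 2 mm in three days even in water, although surface flow could carry it farther. A small molecule released from the pellet could cover a centimetre. Washing makes leftover medium or tetracycline a poor explanation, but filtration and ultracentrifugation retain some other particles alongside exosomes. This limits identification of the active component without undermining the repulsion.

If the pattern holds across the three preparations, the supported conclusion is that the exosome-enriched fraction from SmD1-silenced cells is sufficient to repel migrating wild-type groups at a distance, without the donor cells being present. An equal protein dose from uninduced cells lacks that activity. The result would not establish vesicle uptake, a particular cargo, or a role at natural concentrations. Attributing it to the vesicles themselves would require showing that activity follows them through a density gradient or size-exclusion column.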